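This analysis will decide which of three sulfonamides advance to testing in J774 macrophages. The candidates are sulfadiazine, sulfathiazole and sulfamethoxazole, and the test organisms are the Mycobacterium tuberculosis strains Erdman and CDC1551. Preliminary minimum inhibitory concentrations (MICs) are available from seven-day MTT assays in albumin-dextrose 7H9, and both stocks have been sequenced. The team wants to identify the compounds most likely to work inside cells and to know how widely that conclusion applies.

Strains will be analyzed separately by metH status, with Erdman serving as the reference once its gene is confirmed intact. In MetH-defective CDC1551, vitamin B12 shuts down the remaining methionine synthase, MetE, which is thought to trap folate and greatly strengthens sulfonamide action. Because macrophages apparently supply B12 and 7H9 does not, no candidate will be eliminated on preliminary MICs.

Each drug and strain will be retested with no supplement, with B12, and with B12 plus 1 mM L-methionine. Cyanocobalamin will be kept dark and titrated from 1 µM to an MIC plateau.

The primary outcome will be the unsupplemented MIC divided by the B12 MIC, which should be large only for CDC1551. Sensitization retained with methionine will count against simple starvation. Conditions whose drug-free wells fail to grow will be recorded as uninterpretable.

Since the supporting evidence spans few strains, predictions will be checked by colony counts at 0 and 72 hours in treated and untreated macrophages with 10% fetal bovine serum. Both strains will be used, and activity confined to CDC1551 will be reported as genotype-specific.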